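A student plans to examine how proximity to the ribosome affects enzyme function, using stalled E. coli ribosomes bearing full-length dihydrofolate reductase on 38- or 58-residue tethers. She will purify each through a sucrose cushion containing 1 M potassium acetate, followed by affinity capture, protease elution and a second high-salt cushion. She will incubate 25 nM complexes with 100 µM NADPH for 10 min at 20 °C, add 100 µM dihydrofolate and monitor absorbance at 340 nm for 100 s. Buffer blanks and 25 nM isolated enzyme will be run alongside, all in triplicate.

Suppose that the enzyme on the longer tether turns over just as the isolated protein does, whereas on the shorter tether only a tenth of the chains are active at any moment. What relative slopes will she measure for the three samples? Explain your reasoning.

The expected signal sets the scale for any artefact. At a rough turnover of 5–10 per second, 25 nM enzyme consumes 12–25 µM of each substrate in 100 s, lowering the absorbance by about 0.15–0.3. Both substrates remain well above their Michaelis constants, so the initial slope should be proportional to active enzyme, and a tenth of that signal is still measurable.

If the ratio came out wrong despite good blanks and a normal isolated enzyme, the fault would probably lie in the ribosome preparations, which neither control contains. Copurifying enzymes could oxidize NADPH and inflate the short-tether slope. Doubling it would require roughly 1–2.5 µM of extra oxidation in 100 s, equivalent to one contaminant as fast as dihydrofolate reductase for every ten ribosomes. Ribosomes themselves do not catalyse this reaction, and such carryover is unlikely after two high-salt cushions, affinity capture and protease elution.

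Those controls would also miss release of the short-tether enzyme from the ribosome, which could restore its activity. About 11% of the chains would have to escape to double the slope. However, the final cushion removes chains freed earlier, and stalled complexes stable enough to survive this purification are unlikely to shed that much during twelve minutes at 20 °C. Affinity capture also removes empty ribosomes, so 25 nM complexes should supply close to 25 nM tethered enzyme.

The blank-corrected initial slopes for isolated enzyme, the 58-residue tether and the 38-residue tether should therefore be about 1 : 1 : 0.1, with absorbance falling in each case. Taking the stated tenth as the fraction turning over normally under assay conditions, the short-tether sample behaves as 2.5 nM enzyme and gives a decrease of roughly 0.015–0.03 over 100 s.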